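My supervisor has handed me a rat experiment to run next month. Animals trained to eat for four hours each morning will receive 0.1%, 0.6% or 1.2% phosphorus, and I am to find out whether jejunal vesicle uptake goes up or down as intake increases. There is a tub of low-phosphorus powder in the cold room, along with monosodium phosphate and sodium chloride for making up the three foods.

If I use only what is on the shelf, my phosphate series will also be an acid series. Sodium chloride would level the sodium and leave that gradient intact. This could affect the very direction I am after, because increases in uptake on acidic food have not held up with pH-matched food.

So I will order K2HPO4. My starting amounts per kilogram are 18.9 g with 8.1 g NaH2PO4 for the middle diet, and 41.3 g with 17.7 g for the top one. All three foods, prepared as identical water slurries, must be brought to pH 7.2. I also need to even out sodium and potassium and look at urine pH and bicarbonate for any remaining acid difference.

I will keep sampling times fixed, weigh what is eaten, and confirm that kidney uptake falls as urinary phosphate climbs.

The case against acidity rests on small, separate studies, and not everyone finds the same thing. I will therefore include a cation-matched group on 1.2% made with monosodium phosphate. If it alone shows a rise, I cannot credit phosphate by itself.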